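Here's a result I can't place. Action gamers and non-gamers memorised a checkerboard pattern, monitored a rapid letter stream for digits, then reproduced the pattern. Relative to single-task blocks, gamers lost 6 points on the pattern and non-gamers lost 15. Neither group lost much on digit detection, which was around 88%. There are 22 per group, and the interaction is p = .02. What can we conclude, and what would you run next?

You can conclude that these gamers lost less pattern memory under dual-task conditions, with no obvious sacrifice in digit detection. Placing a task inside the retention interval can push the cost onto memory, so steady digit scores are weak evidence that the stream needs separate resources. The size of the gamers' advantage is uncertain: your numbers imply a 95% interval of roughly 1.5 to 16.5 points around the 9-point difference. It doesn't show that gaming caused the advantage, since people choose their hobbies.

I'd consider three explanations, in this order:

- Gamers may find the letter stream easier, leaving more time to refresh the pattern. Equal accuracy can hide this, so compare d′ and any response times.
- They may encode patterns better, or be near ceiling when doing that task alone. Check single-task scores and whether the difference survives at comparable baselines.
- They may coordinate tasks better, which becomes convincing once the first two are excluded.

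Next I'd run a preregistered replication, titrating stream rate and pattern size to about 80% single-task performance for each person. Show the stream in every condition and keep the retention interval fixed. About 64 per group gives 80% power for d = 0.5, a safer assumption than your observed 0.7. Recruit without mentioning gaming, because gamers who know why they were chosen may try harder.

If the gap disappears, component skill is the likely explanation. If it survives, consider randomising non-gamers to action or control game training to test causation.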